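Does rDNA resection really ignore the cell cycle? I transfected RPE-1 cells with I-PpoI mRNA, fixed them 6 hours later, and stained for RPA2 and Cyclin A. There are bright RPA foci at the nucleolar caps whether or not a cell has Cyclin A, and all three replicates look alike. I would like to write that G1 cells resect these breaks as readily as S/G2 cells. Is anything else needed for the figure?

You need earlier samples. Nucleolar RPA is largely restricted to S/G2 for the first 2 hours, and G1 cells start catching up around hour 4, so every 6-hour replicate can miss the difference. Repeat with fixations at 0, 1, 2, 4 and 6 hours. In each Cyclin A group, plot the fraction of γH2AX-positive cells with nucleolar RPA, and judge dependence at 1–2 hours, after checking that damage is comparable. Describe the late G1 signal separately. It may reflect persistent breaks from repeated cutting, although that explanation is untested.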